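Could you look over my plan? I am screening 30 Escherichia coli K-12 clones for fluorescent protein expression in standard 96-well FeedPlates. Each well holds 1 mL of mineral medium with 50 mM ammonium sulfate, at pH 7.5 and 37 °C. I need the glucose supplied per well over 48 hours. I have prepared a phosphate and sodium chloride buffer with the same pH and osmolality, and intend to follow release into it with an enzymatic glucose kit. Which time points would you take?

Sample at 4, 8, 24, 32 and 48 hours, but first replace the buffer with your complete, cell-free medium. Ammonium roughly halves measurable glucose delivery from the standard silicone. The effect levels off above about 20 mM, and you have 100 mM, so your buffer would overstate the feed about twofold despite the matching. Ammonia may react with glucose inside the matrix, although this is unproven.

Incubate the plate as you will for the screen. At each time, assay three separate wells, and weigh to correct for evaporation. Multiply concentration by remaining volume to get glucose mass, m.

Fit m = v × t + m0, where t is time, v is the feed rate and m0 is the initial burst. Keep that intercept, and omit points above about 13 mg, where release saturates. Near 580 mOsmol/L, expect roughly 0.09 mg/h plus a 0.9 mg burst, or a little over 5 mg by 48 hours, but use your own fit.

With cells present, confirm limitation by near-zero residual glucose and a low oxygen transfer plateau after the batch phase. Recalibrate if you change medium or plate formulation.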